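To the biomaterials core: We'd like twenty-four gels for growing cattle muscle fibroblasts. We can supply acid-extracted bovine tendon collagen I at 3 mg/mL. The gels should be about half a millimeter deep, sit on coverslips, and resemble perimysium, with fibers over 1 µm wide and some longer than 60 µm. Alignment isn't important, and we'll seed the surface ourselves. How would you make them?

The demanding item is fiber size, because you're asking a purified protein to rebuild something originally made in a packed environment. What such a protein forms depends on the room available and on how freely it moves, so the right ingredient can still give the wrong structure. We suspect that your collagen, set in buffer alone, would present the cells with a much finer mesh than you intend.

Our guide is rat-tail collagen, although that evidence comes from one laboratory. It is finest when uncrowded, and forms perimysium-like bundles with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Setting it at 4 °C achieves less. So does larger PEG at the same occupancy, possibly because the solution is more viscous.

Bovine collagen may differ, so we propose a pilot. We'll neutralize yours to pH 7.5 at 2.25 mg/mL and mix it 1:1 with 8 kDa PEG in PBS, bracketing 200 mg/mL final, alongside a PEG-free control. After an hour at 37 °C and two washes, we'll image by confocal reflectance. Please send Picrosirius red-stained muscle sections, so that we can measure both with one ridge-detection analysis before casting the full set.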